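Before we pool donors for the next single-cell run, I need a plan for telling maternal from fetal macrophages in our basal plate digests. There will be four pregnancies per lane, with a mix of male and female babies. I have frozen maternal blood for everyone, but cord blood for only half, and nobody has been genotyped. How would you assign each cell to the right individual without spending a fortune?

I'd genotype the mothers and available cord bloods on a SNP array, then assign cells using the variants in your single-cell reads. Arrays typically cost around $50 to $150 per sample. The missing cord bloods are manageable because each baby shares an allele with its mother at essentially every autosomal site.

- Design each pool with two pregnancies that have cord blood and two that don't. Where possible, make the latter one male and one female, so sex independently checks their identities.
- Aim for roughly 30,000 to 50,000 reads per cell and at least a few hundred cells per individual. If you enrich macrophages, retain some trophoblast and other cells to help define each genotype.
- Run souporcell, or cellsnp-lite followed by Vireo, on all cells, specifying eight individuals. Vireo can use an incomplete genotype reference. Imputing the array data increases overlap with expressed SNPs.
- Match six clusters directly to the four mothers and two cord bloods. Pair each remaining cluster with the mother showing almost no opposite homozygous calls at well-covered sites.
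- Check male pregnancies using XIST and Y genes such as RPS4Y1 and DDX3Y. In every pregnancy, trophoblast should be fetal and decidual stroma maternal. Avoid assigning origin from markers like FOLR2, which both macrophage populations can express.

The main risk is that a sparse fetal population gets merged with its mother, particularly with heavy ambient RNA. Wash the cells well, exclude doublets and leave ambiguous cells unassigned. If tissue is still available, freeze a small piece of well-rinsed villus or cord from each placenta. Either supplies the missing fetal DNA, and with all eight genotypes you can assign even rare cells directly using demuxlet or Vireo.

Hashing each digest is a useful addition if genotyping will be delayed. It identifies the pregnancy, leaving the SNPs to separate only mother from baby, but it costs extra washes and cells, so I'd otherwise skip it.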